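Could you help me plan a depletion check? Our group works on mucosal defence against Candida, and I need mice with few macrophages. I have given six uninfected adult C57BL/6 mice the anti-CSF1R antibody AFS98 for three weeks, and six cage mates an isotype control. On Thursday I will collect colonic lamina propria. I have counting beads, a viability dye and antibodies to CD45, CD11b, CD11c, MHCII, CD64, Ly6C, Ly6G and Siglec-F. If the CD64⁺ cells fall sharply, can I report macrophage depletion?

Your cells come from uninfected colon, where resident macrophages are known to depend on CSF1R and CD64 is well established for separating them from conventional dendritic cells (DCs).

Trouble arises when those expectations are carried to another site. In the acutely Candida-infected mouse tongue, about four days of blockade removes Langerin⁺ DCs, which are CD64-high there, while Langerin⁻ macrophage-like cells stay near control numbers. You are using the antibody and marker where both are well characterised, so go ahead with the standard check.

1. Take the same region of colon from each mouse, open it, wash it and weigh it. Process both groups together so that recovery is comparable.
2. Strip the epithelium with warm EDTA buffer and rinse. Mince the remaining tissue, digest it with your usual collagenase and DNase I mixture, and strain.
3. Block Fc receptors and stain a known fraction of each suspension. Include a control lacking only the CD64 antibody to help place that gate. Add beads just before acquisition.
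4. Gate live, single CD45⁺CD11b⁺ cells, excluding Ly6G⁺ neutrophils and Siglec-F⁺ eosinophils.
5. Count CD64⁺Ly6C⁻MHCII⁺ cells as mature macrophages, and record Ly6C-high monocytes separately.
6. Calculate cells per sample as (macrophage events ÷ bead events) × beads added ÷ fraction stained, then divide by tissue weight. Rely on these counts, because percentages shift whenever other populations change.
7. Calculate depletion as 1 − (treated mean ÷ isotype mean), and show the individual mice and a confidence interval.

Expect most mature macrophages to be gone. If they are, report macrophage depletion as you proposed. If they remain, check the antibody, dose and injections first.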